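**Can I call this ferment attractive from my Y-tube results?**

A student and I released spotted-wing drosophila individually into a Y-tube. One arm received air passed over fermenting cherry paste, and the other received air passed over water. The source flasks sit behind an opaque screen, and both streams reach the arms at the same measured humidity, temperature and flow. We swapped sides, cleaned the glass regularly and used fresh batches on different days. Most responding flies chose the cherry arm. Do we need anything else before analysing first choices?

**Best answer:** Your sources are out of sight and out of reach, and the two airstreams are equally humid. That leaves odour as the cue distinguishing the arms, so water is a suitable control.

The concern with water arises when flies can walk up to exposed droplets. A paste then offers a visible, moist object that lasts, and even plain agar can collect many more visits than water does. Such assays need an agar blank beside the bait. Your flies never encounter the paste as an object, and it gives its arm no moisture advantage, so you have no reason to add one.

Go ahead with a two-sided binomial test of cherry choices against a probability of 0.5, counting each responding fly once. Give the proportion with its confidence interval, and state how many flies made no choice. Check that the preference holds on both sides and across days, and account for day in a binomial model if batches differ. A clear preference supports attraction to the ferment's odour in this apparatus, although orchard performance remains a separate question.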